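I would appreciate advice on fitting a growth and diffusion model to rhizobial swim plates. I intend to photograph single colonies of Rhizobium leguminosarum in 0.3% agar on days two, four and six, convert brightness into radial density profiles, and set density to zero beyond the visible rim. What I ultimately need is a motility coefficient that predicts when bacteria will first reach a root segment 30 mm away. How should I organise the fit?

Test those zeros before fitting anything. A swimming colony can have millions of viable cells per millilitre beyond its visible rim. If yours does, the model would be forced through a false boundary and could predict arrival too late.

Prepare spare plates for each imaging day. Take agar about 16, 8, 4 and 2 mm outside the rim, outermost first, replacing the tip each time. Disperse 100 µl in 900 µl of sterile water and plate triplicate 20 µl drops, initially at 10⁻² to 10⁻⁶ overall. Divide mean colonies per drop by (0.02 ml × total dilution) for CFU/ml. Process uninoculated agar and a sample spiked with known cell numbers too.

If counts are at blank level with good recovery, enter those positions as below detection. If they are clearly higher, use fluorescently tagged cells to check in place for residents rather than carryover, and sample farther out if 16 mm is positive. With residents confirmed, fit the counts together with the images, treating the rim as the density at which cells become visible.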